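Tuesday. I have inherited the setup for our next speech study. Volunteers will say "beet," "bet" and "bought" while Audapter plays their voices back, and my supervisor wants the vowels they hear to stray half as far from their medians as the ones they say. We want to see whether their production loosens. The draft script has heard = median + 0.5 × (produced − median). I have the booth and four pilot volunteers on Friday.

That 0.5 assumes perfect shifting. The deviations I am shrinking are tiny, and the tracker and filters add errors of their own. Even gain 0 might leave around half, so the draft will probably attenuate too little. That estimate rests on thin evidence, which means I need our rig's own figure.

On Friday I'll collect a gain 1 baseline, then try gain 0, recording both microphone and headphones. I'll track both independently in Praat, since logged targets would just repeat my request.

For the 40–60% stretch of each vowel, I need c = 1200 × log2(F / baseline median) for both formants, with offline medians matched by person, vowel and window. Each token's distance is D = sqrt(c1² + c2²), and each person's R is mean heard D over mean produced D.

If gain 1 gives about 1, and I see no bad tracks or offsets, I can choose. I'll stay near zero unless R is clearly below 0.5. I'll also specify now that attenuation with R of 1 or more means exclusion, and report everyone's R.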